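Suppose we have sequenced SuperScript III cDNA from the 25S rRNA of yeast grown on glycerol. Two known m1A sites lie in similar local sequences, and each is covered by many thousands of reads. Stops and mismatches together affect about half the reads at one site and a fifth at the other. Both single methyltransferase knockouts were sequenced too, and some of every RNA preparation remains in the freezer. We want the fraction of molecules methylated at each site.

Consider N cDNAs that reach a site's 3′ neighbour. A fraction a end there. Of the N(1 − a) that continue, a fraction m carry a mismatch at the site. The visibly affected fraction is therefore

s = a + (1 − a)m.

Other modifications and ordinary errors also cause such events. Confirm that the signal depends on the site's methyltransferase, and correct s for the knockout background.

Now let f be occupancy. On meeting m1A, the enzyme stops, inserts a wrong base, or inserts the correct T and continues. The third outcome looks exactly like unmodified RNA. Call the combined probability of the first two d. If stopped and read-through cDNAs are recovered equally,

s = fd.

Since d cannot exceed one, s ≤ f ≤ 1. Our sites are thus 50–100% and 20–100% methylated. Their signal ratio is

s₁/s₂ = (f₁/f₂)(d₁/d₂).

Reading this as an occupancy ratio requires d₁ = d₂, and similar flanks do not ensure that. Our signals would arise if both sites were 80% methylated and d were 0.625 and 0.25. They would also arise if the first were 50% methylated with d = 1 and the second fully methylated with d = 0.2. Even a tentative ranking is unjustified. More reads only sharpen the product fd, while a matching oligonucleotide supplies its own d, which may differ from the native site's.

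We therefore need f independently. Purify 25S rRNA from the frozen aliquots and run nucleoside LC-MS with an isotope-labelled internal standard:

m1A per molecule = (m1A/A) × adenosines per molecule.

Digestion pools the sites, so the wild type gives f₁ + f₂ and each knockout gives the remaining site. Check that these add up, allowing roughly 10% error.

Finally, calculate d = s/f. Reuse it only for that site and protocol, and treat comparisons across samples as semi-quantitative. Evidence for unequal detection is limited, and RNA structure is only its suspected cause, so compare your own two values of d.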